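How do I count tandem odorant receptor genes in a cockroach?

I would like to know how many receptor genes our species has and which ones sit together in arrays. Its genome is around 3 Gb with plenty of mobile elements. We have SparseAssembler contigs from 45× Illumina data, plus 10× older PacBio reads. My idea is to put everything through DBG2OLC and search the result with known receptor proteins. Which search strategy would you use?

A splice-aware protein aligner will do, but your counts depend first on the assembly. Broken sequence splits arrays and can make one gene look like two. Feeding DBG2OLC everything invites such breaks, because it matches long reads through shared contigs, and collapsed mobile elements create false matches.

Make a plot of contig depth versus length and see where the long contigs concentrate. Keep those between about half and 1.5 times that depth, provided they exceed 300 bp. With outbred animals, try admitting shallower contigs as well. You may be left with a small minority of the file. Even receptor contigs that fail can go, since the long reads still carry those genes.

Assemble the filtered and full sets with identical settings, including `RemoveChimera 1` and `LD 0`. The typical gain is unknown, so compare N50, total size and BUSCO recovery yourself. Run consensus with the matching contigs and polish before searching.

Finally, inspect short-read depth and pairing across each array. Near-identical copies may remain collapsed or missing, so treat those counts as provisional.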